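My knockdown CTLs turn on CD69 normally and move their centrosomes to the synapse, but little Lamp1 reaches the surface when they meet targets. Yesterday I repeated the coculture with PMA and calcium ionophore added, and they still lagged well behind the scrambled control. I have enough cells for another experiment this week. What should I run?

Find out whether they can hold their targets. Those drugs substitute for TCR signals while leaving full secretion dependent on integrins, so poor adhesion or force transmission could explain every observation.

Run drug-treated cells with and without targets, and quantify pairing by two-colour flow. If targets add little Lamp1 and pairs are scarce, test integrin binding and pulling. If secretion drops without targets, and scrambled cells clearly respond, investigate the granules. Not every lab sees this dependence, so include an LFA-1 block to test it in your hands.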